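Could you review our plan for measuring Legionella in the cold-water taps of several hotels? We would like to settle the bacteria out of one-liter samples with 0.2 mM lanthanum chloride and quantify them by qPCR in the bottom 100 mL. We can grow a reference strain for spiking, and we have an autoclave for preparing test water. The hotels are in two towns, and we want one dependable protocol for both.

The usual validation uses spiked autoclaved water, and its flaw is that it can greatly overstate capture. Lanthanum may gather over 60% of the cells there but only around 10% from untreated tap water, which is what any tenth of the bottle would contain anyway.

Collect non-autoclaved water from each town and spike it with about 10⁶ CFU of your strain per liter. Give two liters per town 20 mM sodium bicarbonate (1.68 g per liter) followed by 0.2 mM LaCl₃, and give two more lanthanum only. Stir for 20 minutes and leave for an hour. Siphon off 900 mL, homogenize the rest and run qPCR on DNA from each portion. Multiply concentrations by volumes and express the floc's copies as a share of the total.

Bicarbonate's benefit varies by species and is unproven for Legionella, including cells living naturally in plumbing. Leave it out if lanthanum alone beats 60% in both towns. Use it if it clearly rescues shares near 10% and performs adequately in both supplies. If neither recipe reaches your detection limit, move to another method, such as membrane filtration.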